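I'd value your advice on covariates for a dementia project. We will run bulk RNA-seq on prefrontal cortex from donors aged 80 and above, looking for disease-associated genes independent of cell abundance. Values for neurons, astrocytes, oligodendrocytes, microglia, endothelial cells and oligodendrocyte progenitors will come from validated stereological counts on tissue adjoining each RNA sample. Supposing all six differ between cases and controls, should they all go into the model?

Yes, account for all of them. I would hesitate over the progenitors if you were deriving their abundance from BRETIGEA's genes, which agree poorly with one another in bulk cortex at this age and produce unsteady scores. Your numbers will come from counting cells in matched tissue, so they do not depend on those genes moving together.

Express the counts on a common basis, such as cells per unit volume, and link each set to its RNA library. If you prefer fractions and they sum to one, treat one type as the reference, since its value is already implied by the others.

Then filter and normalise the reads as you normally would. For each gene, fit diagnosis together with the counted abundances, age, sex, RNA integrity and batch. Inspect the design for collinearity and correct for multiple testing. The diagnosis coefficient will describe the difference at equal measured composition.

A real group difference in progenitors could otherwise pass for altered gene regulation, so use their counts as a covariate.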